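Sixteen hours in half a percent serum is a customary way to quieten cells before measuring receptor activity. But some cancer cells then stop stimulating their own receptor, probably because they make less growth factor. Add that factor yourself and they respond, so your control works while your conclusion is wrong.

Or take bone precursor cells, freshly moved to a new dish. For hours they give off a stress signal, possibly because spreading stretches their membranes, and your resting baseline is inflated. One signal falls and the other rises, but preparation moves both.

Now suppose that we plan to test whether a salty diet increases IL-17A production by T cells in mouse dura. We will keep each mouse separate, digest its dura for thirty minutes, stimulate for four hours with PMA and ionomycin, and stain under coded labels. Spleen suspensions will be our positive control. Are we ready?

Notice that we tear cells from their surroundings and immediately test them, so we risk measuring how they endure our treatment. Digestion is our starvation or replating, and probably makes stimulation harder to survive. With few dural cells left, noise could bury the dietary effect, however good the spleen looks.

So make one change: stimulate the dura whole, then digest it. Viability is reportedly much better, although only one laboratory says so and gives no numbers. Use 20 ng/mL PMA and 1 µg/mL ionomycin with brefeldin A for four hours, followed by thirty minutes in collagenase D and DNase I. Keep stimulating the spleen as a suspension.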